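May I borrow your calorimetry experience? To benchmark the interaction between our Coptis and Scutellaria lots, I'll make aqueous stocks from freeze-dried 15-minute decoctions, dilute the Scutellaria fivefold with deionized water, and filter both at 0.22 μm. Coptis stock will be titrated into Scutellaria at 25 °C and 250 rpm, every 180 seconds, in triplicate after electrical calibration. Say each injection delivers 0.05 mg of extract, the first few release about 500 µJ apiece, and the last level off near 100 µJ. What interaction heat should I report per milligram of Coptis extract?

Let's put both ends of the titration on the board. Early injections release 500 µJ per 0.05 mg, or 10 mJ/mg, and late ones release 2 mJ/mg. Each peak contains interaction heat plus the heat of diluting and mixing the stock.

Could dilution account for the whole signal? Every injection delivers the same stock into a much larger volume, so its dilution heat should change only gradually as Coptis accumulates. To explain our curve, it would have to fall fivefold and then flatten. Berberine-type alkaloids do self-associate, which can make dilution heat vary, but pulling their stacks apart should absorb heat. A large exotherm that fades fits much better with the diluted Scutellaria running out of binding partners. The 100 µJ plateau is then our estimate of the background, about a fifth of the early signal. Even if it were off by half, our answer would move by only 1 mJ/mg. Titrating Coptis into water would refine that correction.

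Now we can check the size. If the extract is roughly 20 to 30% alkaloid at about 340 g/mol, each injection carries around 30 to 45 nmol. The remaining 400 µJ then corresponds to roughly 10 kJ/mol, which is reasonable for association with flavonoids such as baicalin. These partners can also precipitate together, and slow precipitation could spill heat beyond 180 seconds. That would show as tailing peaks and an unrecovered baseline, while prompt precipitation is simply part of the interaction we are benchmarking.

We therefore subtract the plateau and divide: (500 − 100) µJ over 0.05 mg gives about 8 mJ released per milligram of Coptis extract, or −8 J/g. Report it as the apparent, dilution-corrected interaction heat for the initial injections at 25 °C, with both extract concentrations stated so that lots can be compared on the same basis.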